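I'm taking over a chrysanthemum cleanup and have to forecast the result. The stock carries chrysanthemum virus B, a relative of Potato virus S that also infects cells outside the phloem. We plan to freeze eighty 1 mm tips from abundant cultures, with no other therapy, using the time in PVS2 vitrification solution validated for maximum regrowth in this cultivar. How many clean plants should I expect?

The obvious anxiety is that nothing will survive liquid nitrogen, but the protocol is already validated for this cultivar.

That validation, though, rewarded saving cells, and my job depends on losing particular ones. A process optimized to spare tissue probably spares its undesirable parts as well. If virus B reaches cells adjoining the meristem, they could be preserved with it. I should forecast many shoots and possibly no clean ones, or we may promise stock that we can't supply.

This is a suspicion borrowed from potato, where the evidence is itself thin. There, virus S yields to cryotherapy alone only when exposure runs so far beyond the optimum that 3–5% of tips regrow, at around 135 minutes and 22°C. It persists after shortened or moderately lengthened exposures, and in tips soaked but never frozen.

To find out whether chrysanthemum follows suit, I'll keep the eighty as a comparison and lengthen exposure in 15-minute steps until only a few percent of frozen tips form proper shoots. I'll treat a few hundred at that time, test both groups by RT-qPCR after three months, and recheck negatives after three months in the greenhouse.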